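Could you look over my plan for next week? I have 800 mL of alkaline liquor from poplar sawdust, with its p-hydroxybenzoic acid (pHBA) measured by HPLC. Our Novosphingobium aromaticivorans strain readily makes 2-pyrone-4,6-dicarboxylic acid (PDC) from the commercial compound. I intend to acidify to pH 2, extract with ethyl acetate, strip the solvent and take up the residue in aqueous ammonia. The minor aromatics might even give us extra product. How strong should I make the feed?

The strength you can use depends on how much ammonium accompanies each pHBA, so change the workup first. Extraction at pH 2 appears to collect other acids, all of which consume ammonia. You can end up with about four ammonium ions per pHBA and lose over half your yield, which the minor aromatics will not repay. Commercial pHBA gives no warning of this.

1. Bring the liquor to pH 5.5 and extract twice with 800 mL of ethyl acetate. Stronger acids should mostly stay behind. Check pHBA recovery on an aliquot first, especially if your material has not been heated at pH 2 and 121 °C for an hour, since recovery without that treatment is unconfirmed.
2. Back-extract the combined solvent with about twenty 200 mL portions of plain water, topping up the ethyl acetate to keep at least 500 mL. The color stays in the solvent. Stop when HPLC shows little pHBA coming across.
3. Reduce the pooled water on the rotary evaporator to about 75 mM pHBA.
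4. Neutralize with ammonium hydroxide, because sodium inhibits more. Dilute into medium to about 45 mM pHBA and 50 mM glucose.
5. Measure R, the moles of ammonium per mole of pHBA. This is your main acceptance test. Repurify or dilute if it is well above 1.
6. Estimate final ammonium as (R + a) × pHBA concentration, where a is the net ammonium added per pHBA by pH control. Use 0.6 until you have your own value. Staying under roughly 100 mM allows about 60 mM pHBA when R is near 1, but only about 20 mM when it is near 4.
7. Feed in steps, keeping reactor pHBA below 20 mM, since larger doses may convert incompletely.

Look for nearly one PDC per pHBA, and read accumulating protocatechuate or pHBA as stress. Support for this route is limited, organic inhibitors may also contribute, and biomass feeds above about 50 mM are unproven, so start with a small culture.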